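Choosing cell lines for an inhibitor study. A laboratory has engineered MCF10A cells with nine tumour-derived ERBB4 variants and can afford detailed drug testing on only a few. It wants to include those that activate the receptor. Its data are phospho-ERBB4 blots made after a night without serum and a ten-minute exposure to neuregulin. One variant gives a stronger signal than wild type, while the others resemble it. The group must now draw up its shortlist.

The shortlist is only as sound as the classification behind it. The stronger variant is a useful candidate if the result repeats, but the others cannot yet be excluded. Brief stimulation of starved cells can make activating receptors indistinguishable from wild type, so these blots could eliminate the very variants the study seeks. Before choosing, measure phosphorylation under the prolonged deprivation used to assess growth.

Begin with low-passage stocks of verified expression, as the wild-type receptor may dwindle over ten or more weeks in EGF medium. Seed the variants, wild type, a vector control and an established activator such as S303F at low density in complete medium. One day later, on day 0, wash the cultures and withdraw EGF while retaining 10% serum and all other supplements. Keep each line both with and without 50 ng/mL neuregulin-1β, on a common feeding schedule.

Harvest on day 8 and blot for phospho-ERBB4, total ERBB4 and a loading control. Within each condition, divide the variant's phospho/total ratio by the wild-type ratio. Record receptor abundance separately, since it may change during deprivation. Phosphorylation of EGFR, ERBB2, ERBB3, AKT and ERK can corroborate the result.

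Measure growth concurrently in the same media, using 2,000 cells per well in 96-well plates. Normalise the ratio of day 8 to day 0 viability to wild type, because the normal receptor also supports growth in neuregulin.

Shortlist variants whose phosphorylation is reproducibly elevated, giving priority to those that also grow better. Interpret negatives only when S303F separates from wild type, and examine them in another model, such as Ba/F3 cells deprived of IL3, before dismissing them. Disagreement between models is common.

This schedule has limited supporting evidence, and its mechanism is unproven. Neither an optimal duration nor a numerical threshold is established. A time course with S303F and wild type will show whether the timing suits a laboratory's own cells.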